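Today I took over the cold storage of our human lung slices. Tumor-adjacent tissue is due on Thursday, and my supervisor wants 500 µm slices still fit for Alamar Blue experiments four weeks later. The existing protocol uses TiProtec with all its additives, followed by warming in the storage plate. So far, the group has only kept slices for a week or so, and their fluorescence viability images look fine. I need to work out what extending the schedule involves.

Simply changing the date is tempting, but those images tell me little. They show intact membranes, and a week is too early to reveal the trouble with the iron chelators. Metabolism holds up equally with or without them for about a fortnight. After that, I should expect slices kept with them to fall behind by a factor of about two at three weeks and five at four, while staining just as well.

So Thursday's main batch gets no deferoxamine or LK 614. Since the evidence is slim, I'll also randomize some punches from the same slices into the old recipe.

I'll measure baseline after an overnight rest, then leave each punch at 4 °C in 500 µL with 1% penicillin/streptomycin. On day 28, both groups get three hours at 37 °C in that solution, and triplicates get two hours of Alamar Blue in phenol-red-free DMEM/F-12. My deciding number is 100 × (day 28 signal − blank) / (baseline signal − blank).

I should warn my supervisor that keeping about half would be a realistic outcome.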